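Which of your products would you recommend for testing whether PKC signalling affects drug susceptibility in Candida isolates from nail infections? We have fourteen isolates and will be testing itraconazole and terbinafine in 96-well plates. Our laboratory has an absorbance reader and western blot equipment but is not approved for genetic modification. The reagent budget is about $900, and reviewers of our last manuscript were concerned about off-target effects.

I would use cercosporamide with itraconazole and staurosporine with terbinafine. Neither needs genetic modification. Cercosporamide is much more selective for fungal Pkc1, but can give a false negative with terbinafine, possibly through an inactivating interaction between the compounds. Both inhibit other kinases, staurosporine especially, so plan supporting evidence for your reviewers.

Start with checkerboards on two isolates in MOPS-buffered RPMI at 35°C, trying roughly 0.5 to 32 µg/mL cercosporamide (up to 100 if needed) or 5 to 1,000 ng/mL staurosporine against itraconazole at 0.016 to 8 and terbinafine at 0.12 to 64 µg/mL. Check each pairing for interference, seen as better growth at inhibitory antifungal doses when the inhibitor is added. Keep DMSO constant at 1% or less and read absorbance at 24 and 48 hours. Then test all fourteen on three separate days at one dose of each inhibitor that barely affects growth alone. Calculate the amount before ordering, as 100 µL wells may be needed to stay within budget.

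To show pathway inhibition, blot two isolates for phosphorylated Mkc1 after antifungal exposure, with and without inhibitor. A phospho-p44/42 MAPK antibody detects it, and caspofungin makes a good positive control. The antibody also detects Cek1, so resolve the bands well.

Buy both inhibitors and the antibody, and run staurosporine with itraconazole too, since agreement between unrelated inhibitors makes an off-target explanation less likely. If reviewers want genetic evidence, particularly for terbinafine, ask a collaborator to test a pkc1 mutant.

Identify the isolates to species beforehand, because C. parapsilosis is common in nails and is usually more susceptible to terbinafine than C. albicans.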